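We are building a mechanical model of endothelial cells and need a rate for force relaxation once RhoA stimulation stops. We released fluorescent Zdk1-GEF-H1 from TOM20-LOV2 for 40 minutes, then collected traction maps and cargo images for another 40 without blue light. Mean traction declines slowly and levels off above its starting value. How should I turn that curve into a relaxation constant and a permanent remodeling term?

First establish that stimulation stopped. Your anchor is prone to aggregation and can leave GEF-H1 cytosolic after LOV2 resets, mimicking permanent remodeling.

From each cell's bleach-corrected cytosolic signal, calculate (lit − final)/(lit − baseline). Fit traction, with rate and plateau free, only in cells scoring near 1 whose cargo visibly returns to mitochondria. Report the number excluded.

If too few remain, separate TOM20 from LOV2 with moxBFP bracketed by coiled-coil linkers. Record at least twice the cells you need, since roughly half may still fail. That yield is uncertain, so pilot your exposure.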